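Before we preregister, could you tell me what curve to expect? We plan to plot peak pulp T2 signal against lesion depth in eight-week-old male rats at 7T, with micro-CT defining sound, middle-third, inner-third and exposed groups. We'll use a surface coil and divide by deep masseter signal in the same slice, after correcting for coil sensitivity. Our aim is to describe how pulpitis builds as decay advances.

Signal falloff from the surface coil would ordinarily concern me, but your sensitivity correction covers that.

Think instead about what a maximum reports. It describes only the strongest spot in a region. If that spot is already strong in health, an abnormality can occupy more and more territory without changing the number.

In your teeth, that spot is the pulp horn, which is bright in nearly all sound molars of this age despite having no inflammatory infiltrate. Cusp wear may be responsible, although that is unproven. Expect a roughly flat line from sound through inner-third lesions, bearing in mind that the evidence comes from small groups. Then expect a drop at exposure, a particular finding in these teeth that may reflect reduced free water. Taken as an inflammation curve, your plot would imply that deep decay does nothing and exposure brings relief.

Preregister three predictions instead. Horns will be bright in both sound and moderately carious teeth, and so won't indicate early pulpitis. Under inner-third lesions, brightness will typically spread further through the coronal pulp with no detectable rise in peak. At exposures, the worst inflammation will appear as a focal dark zone.

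Record extent across adjacent slices as your main observation. Keep the ratio of pulp maximum to masseter maximum, but draw the pulp region tightly beneath the lesion, so that bright neighboring tissue can't conceal a dark zone. For the middle-third group, rely on CD43 and CD68 histology.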